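A droplet left wet for a day on bare stainless steel can lose most of its recoverable virus. An antiviral coating judged against that steel may therefore seem useless. A plastic surface tested alongside reveals how much the metal was doing.

The compound PIR3.5, intended as an inactive counterpart to a kinase inhibitor, can outkill the inhibitor in certain leukaemia lines, for unknown reasons. Comparison with solvent alone exposes this. In both settings, a control contributes to the outcome, and a second, quieter reference is needed to see it.

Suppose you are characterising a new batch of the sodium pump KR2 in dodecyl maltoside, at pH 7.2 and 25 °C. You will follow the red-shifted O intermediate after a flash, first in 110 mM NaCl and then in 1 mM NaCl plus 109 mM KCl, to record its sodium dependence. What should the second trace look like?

The KCl buffer corresponds to the steel and the control compound, and nothing yet corresponds to the plastic or solvent. Although 1 mM sodium alone gives almost no O at this pH, you may see a small, distinct signal. Its probable source is potassium, which KR2 can pump weakly. Taking it as baseline would understate the sodium response and exaggerate the role of leftover sodium or protons. Results differ between groups, so check your batch as follows.

1. Prepare a third buffer of 1 mM NaCl plus 109 mM N-methyl-D-glucamine (NMG) chloride, whose cation is not transported.
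2. Record all three at equal pH, ionic strength and protein concentration, using NMG as the baseline.
3. If KCl exceeds that baseline, titrate potassium at 1 mM sodium. A potassium signal should rise with the dose.
4. Confirm transport by voltage clamp. Never infer proton pumping from missing O, which can reappear at pH 9 with little change in current kinetics.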